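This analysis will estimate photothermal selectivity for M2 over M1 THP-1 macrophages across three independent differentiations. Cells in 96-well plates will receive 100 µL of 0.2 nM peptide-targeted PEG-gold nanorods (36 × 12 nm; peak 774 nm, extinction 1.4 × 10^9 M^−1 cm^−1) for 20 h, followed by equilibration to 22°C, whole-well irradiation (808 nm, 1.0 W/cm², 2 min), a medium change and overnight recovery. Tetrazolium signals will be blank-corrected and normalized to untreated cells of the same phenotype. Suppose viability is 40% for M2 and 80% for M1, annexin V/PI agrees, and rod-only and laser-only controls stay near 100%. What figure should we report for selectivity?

Gold nanorods convert absorbed near-infrared light into heat, and cells that accumulate them concentrate that absorption in their own interior. Because the medium is changed only after irradiation, free rods will also absorb, so we need to know whether they could warm the whole well enough to kill cells regardless of uptake.

At 0.2 nM, the peak extinction is 0.28 per cm. A 100 µL volume in a 0.32 cm² well is about 0.31 cm deep, giving an optical density near 0.09 and at most about 18% absorption. The well receives roughly 38 J in two minutes, so the rods absorb no more than about 7 J. With no heat loss at all, that would warm the medium by roughly 17°C, from 22°C to about 39°C. The actual rise will be smaller because 808 nm is off the peak and heat escapes into the plate. Killing within two minutes would require temperatures in the upper forties or beyond, so bulk heating cannot account for the deaths or conceal a difference between phenotypes.

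We will therefore read the viability losses directly. The rod-only and laser-only controls show that killing requires both components, annexin V/PI confirms that the lower tetrazolium signal reflects cell death, and normalization within each phenotype accounts for their different baseline metabolism.

Selectivity will be defined as the ratio of viability lost, (100 − 40)/(100 − 80) = 3.0. We will calculate it separately for each differentiation and show the three values and their spread. The reported result will be threefold selectivity for M2 over M1 at this rod and light dose, corresponding to 60% versus 20% killing.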